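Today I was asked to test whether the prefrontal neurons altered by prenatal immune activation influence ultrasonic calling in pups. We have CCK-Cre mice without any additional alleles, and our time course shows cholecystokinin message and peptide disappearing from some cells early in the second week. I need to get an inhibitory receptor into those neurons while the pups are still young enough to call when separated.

Check Cre protein in treated littermates on the planned surgery day, then use a fast Cre-dependent vector immediately if affected cells still have it. Losing detectable cholecystokinin need not mean losing Cre. My criterion will be a larger fraction of Cre-positive cells without message or peptide than in controls, with no drop in Cre-positive numbers. A herpes simplex vector should then deliver the receptor within days, though I will also be inhibiting cells that kept cholecystokinin. Retention is poorly characterized, so any change of surgery age means I must stain again.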